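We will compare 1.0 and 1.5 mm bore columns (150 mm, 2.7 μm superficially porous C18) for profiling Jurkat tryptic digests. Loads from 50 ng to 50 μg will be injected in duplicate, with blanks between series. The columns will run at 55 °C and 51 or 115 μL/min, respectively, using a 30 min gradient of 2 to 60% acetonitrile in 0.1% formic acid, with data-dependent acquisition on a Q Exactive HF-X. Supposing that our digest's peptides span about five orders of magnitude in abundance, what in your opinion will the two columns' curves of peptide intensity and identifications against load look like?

Let's start with dilution. The cross-sections differ by 2.25-fold and our flows scale to match, so both columns have the same linear velocity. A given load therefore elutes up to 2.25 times more concentrated from the 1.0 mm column. Electrospray responds largely to concentration at these flows, although dispersion outside the column costs the narrower bore some of that advantage.

Could the biggest injections overload the columns and spoil the comparison? The smaller holds roughly 0.1 g of packing, so 50 μg is about 0.5 mg per gram, shared among thousands of peptides eluting at different times. In formic acid, the most abundant will probably broaden and tail, but most remain minor components. To overturn the comparison, we would need peaks generally to become about twice as wide as on the larger column. That is unlikely over most of our range and worth watching only at the last point or two.

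What about saturating the detector? Automatic gain control shortens the fill time as ion current rises, and reported intensities are scaled for that time, so a full trap doesn't impose a hard ceiling. Competition in the spray can compress the response at the top, but that should only bend the curves. With five orders of abundance, added load keeps bringing weaker peptides above threshold, until sequencing speed and spectral crowding limit us in a 30 min gradient.

So we should draw two rising intensity curves, nearly parallel on log-log axes, with the 1.0 mm column roughly 1.5 to 2 times higher and some rounding at tens of micrograms. Identifications should rise steeply and then level off. The 1.0 mm column will lead most clearly at low loads, with the 1.5 mm column needing up to about twice the material to match it, and the counts should come close together at the highest loads.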